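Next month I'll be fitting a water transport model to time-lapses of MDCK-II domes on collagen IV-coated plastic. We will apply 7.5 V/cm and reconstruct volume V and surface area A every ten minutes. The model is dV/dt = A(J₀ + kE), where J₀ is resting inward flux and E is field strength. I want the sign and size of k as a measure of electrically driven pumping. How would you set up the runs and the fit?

A direct fit would assign field-associated shrinkage to a negative k, even if the fluid were lost through leakage or collapse. Expect these domes to deflate while the monolayer migrates, and to inflate where PI3K inhibition stalls it. Collect the data this way:

1. Remove any silicone stencils, then apply 25 µM LY294002 for 60 minutes at 37 °C and maintain it by perfusion. Migration reverses at 50 µM, so keep to 25.
2. Record treated and untreated cultures, both stimulated and unstimulated. Start with one hour before the field, four during it and three afterward.
3. Capture the adjacent sheet in your 1 µm slices. Admit treated domes to the fit only if that sheet is nearly stationary, deciding without the volume traces.
4. Estimate J₀ from the drug-only controls over matching times, then fit k to the additional growth of stimulated, stalled domes.

Since the inhibitor could also affect pumping or junction tightness, this k should not be assigned to untreated domes. Publish it as a coefficient of volume response under PI3K inhibition.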